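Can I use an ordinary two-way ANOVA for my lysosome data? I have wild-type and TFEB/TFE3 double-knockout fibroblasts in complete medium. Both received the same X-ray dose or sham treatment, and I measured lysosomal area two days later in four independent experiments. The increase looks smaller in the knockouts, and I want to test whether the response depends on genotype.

Yes. Fit area = experiment + genotype + treatment + genotype × treatment to culture means, and report the interaction with its confidence interval.

Equal dosing can mislead when cells must ingest the stimulus. Even fed, these knockouts may accumulate less dextran and no detectable cholesterol from liposomes, which can masquerade as protection. Labs report mixed results, so with such cargo you would measure uptake yourself and choose doses giving matching loads.

X-rays deposit their energy without endocytosis, however. Both of your lines received the stimulus, so go ahead with the usual comparison.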